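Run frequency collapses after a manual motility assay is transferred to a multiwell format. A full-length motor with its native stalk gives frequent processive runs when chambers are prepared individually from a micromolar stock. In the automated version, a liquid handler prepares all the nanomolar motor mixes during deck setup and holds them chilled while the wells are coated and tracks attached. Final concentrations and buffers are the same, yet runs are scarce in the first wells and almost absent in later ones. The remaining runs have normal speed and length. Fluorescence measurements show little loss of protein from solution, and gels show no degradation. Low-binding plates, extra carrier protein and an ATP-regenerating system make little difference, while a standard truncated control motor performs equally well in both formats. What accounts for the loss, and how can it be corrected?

The likeliest cause is that the full-length dimer dissociates while held at nanomolar concentration. Manual dilutions are imaged before much falls apart, whereas the deck hold allows nonprocessive monomers to accumulate. Protein stays intact and in solution, and surviving dimers run normally. The truncated control probably has a more stable coiled coil or an added zipper.

1. Confirm it by diluting manually, holding chilled, and measuring run frequency at 0, 10, 30 and 60 minutes. Alongside, hold micromolar stock equally cold and dilute just before imaging. Decay only in the dilute sample implicates dilution rather than chilling. A shift from two-step to one-step bleaching among surface-adsorbed motors distinguishes dissociation from autoinhibition.

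2. Reprogram the handler to keep the motor at micromolar concentration until the tracks are ready, then dilute for each well just before imaging. Aim for a fixed delay of one or two minutes, and make any intermediate dilution fresh too. Filling the whole plate at once merely moves the wait into the wells.

3. If scheduling prevents that, use batches small enough to finish before run frequency falls by 10%. Failing that, add a GCN4 zipper, checking that it doesn't alter regulation.

Simply adding more motor would leave the timing bias. Validate the new protocol by comparing the first and last wells with a manual chamber.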